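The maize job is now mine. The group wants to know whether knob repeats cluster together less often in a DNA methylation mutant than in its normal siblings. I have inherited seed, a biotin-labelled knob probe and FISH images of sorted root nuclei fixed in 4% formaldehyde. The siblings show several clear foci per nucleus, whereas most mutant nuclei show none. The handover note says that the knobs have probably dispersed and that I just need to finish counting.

I cannot count an empty nucleus as dispersed. The same fixation can allow detection in one genotype and prevent it in another, even for repeats as abundant as these. Counting only the remaining foci could also miss the most changed nuclei.

First I will hybridize mutant root spreads fixed in 3:1 ethanol and acetic acid. If the knobs appear, the DNA is there and lighter fixation is my next move.

Roots of both genotypes will go into 0.1%, 0.3% and 1% formaldehyde, made from 50, 150 and 500 µL of 16% stock per 8 mL total. I will hold the temperature steady and apply vacuum for 30 minutes. The low end is borrowed from thin evidence in a liverwort, so maize may need something different.

I will keep whichever concentration gives whole DAPI outlines and signal in a high, comparable share of both populations. The siblings should retain their usual foci, and hybridization should not distort nuclear size or shape in either genotype. Only those new, equally fixed slides will go into the clustering analysis, accompanied by their detection rates.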